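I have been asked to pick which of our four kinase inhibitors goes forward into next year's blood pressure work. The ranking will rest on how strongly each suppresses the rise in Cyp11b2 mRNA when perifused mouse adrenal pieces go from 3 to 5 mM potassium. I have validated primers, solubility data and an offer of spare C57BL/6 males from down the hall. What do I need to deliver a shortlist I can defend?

I should order females and decline the males. Ninety minutes at 5 mM roughly doubles Cyp11b2 in female fragments, while male fragments can be expected to stay flat. With no rise to suppress, I would be ranking four inhibitors on noise.

I will also give potassium-deficient chow (below 0.02%) overnight, as the working protocol does, though its necessity is untested. Evidence for the sex difference is thin, so before ranking anything I will confirm that vehicle-treated female glands shift by about one normalized PCR cycle against their unstimulated partners.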